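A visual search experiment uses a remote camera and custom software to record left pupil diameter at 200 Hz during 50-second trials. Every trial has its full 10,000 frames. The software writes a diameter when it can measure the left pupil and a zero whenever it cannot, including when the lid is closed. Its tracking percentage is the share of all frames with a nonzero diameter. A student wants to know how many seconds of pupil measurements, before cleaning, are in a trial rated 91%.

Each frame represents 1/200 of a second. If M frames contain a pupil measurement, the measured time is M/200. A trial lasting T seconds has 200T frames, so its coverage is M/(200T). Multiplying a reported fraction by T therefore gives measured time whenever that fraction's numerator is M.

This condition fails for SMI's tracking ratio, which also gives credit for samples labeled as blinks. Because SMI's blink detection apparently accepts any duration, lengthy signal loss can receive that credit, and coverage must then be counted from the analyzed eye's raw samples.

Here, every frame without a measurement is a zero, and every zero lowers the percentage. A closed lid and a long dropout both cost their full duration, and the figure refers to the eye being analyzed. The reported fraction p is thus M/(200T), which gives the ordinary formula.

Measured seconds = p × T.

For this trial, 0.91 × 50 = 45.5 seconds, corresponding to 9,100 frames. The student can report 45.5 seconds of left pupil measurements before cleaning.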